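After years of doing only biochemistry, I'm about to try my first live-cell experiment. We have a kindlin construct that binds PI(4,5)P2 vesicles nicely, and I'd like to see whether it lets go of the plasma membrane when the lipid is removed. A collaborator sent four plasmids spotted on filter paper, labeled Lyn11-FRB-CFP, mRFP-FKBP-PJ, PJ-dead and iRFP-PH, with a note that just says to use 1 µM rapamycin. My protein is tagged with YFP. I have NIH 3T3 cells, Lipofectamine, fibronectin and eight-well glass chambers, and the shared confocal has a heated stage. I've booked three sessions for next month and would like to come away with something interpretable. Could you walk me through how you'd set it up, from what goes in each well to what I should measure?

I'd compare active and dead enzyme, using iRFP-PH to confirm lipid loss in separate wells, since it can compete with kindlin. Rapamycin brings the phosphatase PJ (pseudojanin) to the Lyn11 membrane anchor, where it removes PI(4,5)P2 and PI4P. First, soak each spot in 30 µl TE, transform, midiprep and sequence. Check that the confocal can separate CFP from YFP and excite iRFP at about 640 nm.

Coat the wells with 10 µg/ml fibronectin for an hour and seed about 15,000 cells each. The next day, transfect 250 ng per well, starting with 100 ng anchor, 50 ng enzyme and 50 ng kindlin or PH, topped up with empty vector, plus 0.5 µl Lipofectamine 2000. Give four kindlin wells PJ (one for a DMSO control), two PJ-dead, one anchor only, and one neither anchor nor enzyme. In another chamber, prepare PH with each enzyme, PJ with plain YFP replacing kindlin, and single-color wells to check bleed-through.

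Image 18 to 24 hours later at 37°C in 200 µl HEPES-buffered medium without phenol red. Choose spread cells with all expected colors and dim YFP, and focus where the edge is sharp. Take a frame every 10 seconds for two minutes, gently add 200 µl of warm 2 µM rapamycin, and continue for ten minutes. Use focus lock if available. Recruitment is effectively irreversible, so each well gives one run.

Measure background-subtracted membrane to cytosol ratios for kindlin and PH. Before normalizing to baseline, compare kindlin's starting ratio with and without anchor. The anchor itself may reduce membrane binding, which both normalization and PJ-dead would hide. If it does, try less anchor and confirm PH still releases. In flat cells, rising cytosolic intensity is often easier to measure. PJ should arrive and PH should leave within a minute or two. Kindlin may sit mostly in focal adhesions, so also image the bottom plane and score those separately.

Use the first session to check the anchor and get PH release working, and the others for independent transfections, aiming for ten cells per enzyme each time. Kindlin leaving only with active PJ supports lipid dependence. If PH leaves and kindlin stays, integrins or other lipids may be holding it. Before concluding that, try overnight expression of active versus inactive 5-phosphatase IV, which needs no anchor, though prolonged depletion can have indirect effects.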